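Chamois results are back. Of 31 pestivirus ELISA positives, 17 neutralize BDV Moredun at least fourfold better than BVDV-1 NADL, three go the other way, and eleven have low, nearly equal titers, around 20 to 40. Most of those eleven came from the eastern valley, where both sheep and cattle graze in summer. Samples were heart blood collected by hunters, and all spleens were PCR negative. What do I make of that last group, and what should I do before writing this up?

I'd report those eleven as pestivirus seropositive but untyped. Titers of 20 to 40 leave little room to show a fourfold difference, and hemolyzed heart blood can cause toxicity or nonspecific inhibition at those dilutions.

The clustering makes me favor a local strain that matches neither reference well, quite possibly another BDV genotype. An ovine pestivirus related to classical swine fever virus (CSFV) is a longer shot in chamois. Poor samples from one hunting team could give the same pattern, though. Waning antibody or exposure to both BDV and BVDV is also possible, and shared grazing alone can't distinguish them.

First compare hemolysis, collection delay, age and ELISA strength between the groups. Then repeat the eleven, clarified and heat inactivated, with serum-only toxicity wells and equally poor ELISA negatives from that valley. If those negatives also inhibit, suspect the samples and confirm with a second ELISA. Otherwise, test against a regional chamois or sheep BDV, a local BVDV-1 and BVDV-2 in the same run, including a few apparently typed sera. Ask a reference laboratory to add genotype 2 CSFV and ideally that ovine virus, since sheep infected with it can neutralize genotype 1 (such as Alfort/187) poorly and be mistyped as BDV. Refer CSFV titers at least fourfold above BDV and BVDV to the veterinary authority.

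Negative spleens are expected in animals that have cleared infection. Virus is likelier in seronegative, young or sick chamois, so test those with a panpestivirus RT-PCR, and ask for livestock sequences from the valley.

If serum is short, write up now with 17 BDV-like, three BVDV-1-like and eleven indeterminate on this two-virus panel, without claiming a direction of transmission.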